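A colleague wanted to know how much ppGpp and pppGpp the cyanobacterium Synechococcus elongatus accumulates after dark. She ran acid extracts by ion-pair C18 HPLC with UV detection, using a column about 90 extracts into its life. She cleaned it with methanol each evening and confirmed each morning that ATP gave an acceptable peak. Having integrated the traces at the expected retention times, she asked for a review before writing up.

The ATP check does not establish that these areas are complete. ppGpp can split within a few dozen injections, probably through retained divalent metals that methanol leaves behind. That timing comes from E. coli work, so she should compare a ppGpp standard before and after flushing with 50 mM EDTA at pH 8.0. She must first confirm pH tolerance, bracket the flush with 5% acetonitrile, and then reload the ion-pair reagent. Reruns should include this wash roughly every 20–25 injections. If realistic spikes of either compound remain obscured, both need a separate anion-exchange run.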